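Whatever is barely attached to a surface may be somewhere else once liquid has passed over it. I've been reading about macrophages that cling to the walls of fluid cavities in the embryonic mouse brain. With no tissue around them, they shift during preparation and staining, possibly in the rinses and transfers. Surface counts come out low, and attached cells seem to float. Covering slices with agarose before staining protects them. What I take from this is that a final position can record the handling as much as the biology.

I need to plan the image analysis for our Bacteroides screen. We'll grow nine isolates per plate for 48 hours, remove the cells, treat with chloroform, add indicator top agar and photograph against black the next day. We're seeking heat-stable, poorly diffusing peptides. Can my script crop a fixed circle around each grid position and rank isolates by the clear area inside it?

Cropping assumes that an exposed deposit stays in place under a moving liquid. My surface peptide is as unprotected as those macrophages, and the pour is my handling step. The script would miss activity that left a circle, and award any that entered another to the wrong isolate. I can't borrow the protective gel, either, because applying a gel is the suspected trouble here.

Some of these peptides give real inhibition as streaks and detached patches far from the producer, apparently transported by the overlay. I'll therefore keep whole-plate images, with footprints and pouring direction marked. The script will list footprint clearing, connected streaks and detached patches separately, without ranking by area or giving patches an owner. Overlapped footprints get flagged as unresolved. I'll also schedule a second round, one candidate per plate plus a producer-free control, taking all nine whenever the source is uncertain.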